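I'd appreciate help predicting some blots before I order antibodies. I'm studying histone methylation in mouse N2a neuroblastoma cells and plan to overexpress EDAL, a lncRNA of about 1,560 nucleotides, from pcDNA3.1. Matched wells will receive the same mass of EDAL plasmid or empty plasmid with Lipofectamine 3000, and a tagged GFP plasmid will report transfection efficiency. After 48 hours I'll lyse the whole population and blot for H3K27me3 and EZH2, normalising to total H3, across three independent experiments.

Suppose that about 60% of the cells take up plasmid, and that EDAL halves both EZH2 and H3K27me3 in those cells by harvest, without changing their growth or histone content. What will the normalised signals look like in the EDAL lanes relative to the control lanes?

Both EZH2 and H3K27me3 should come out at about 0.7 of the control signal after normalising to total H3, a reduction of roughly 30%.

The lysate averages over every cell in the well. The 40% that took up no plasmid keep their normal levels and contribute 0.40 of the control signal. The 60% that received EDAL have half the normal amount and contribute 0.30. Together they give 0.70. Because growth is unchanged, the transfected cells are neither enriched nor diluted relative to their neighbours, and because histone content is unchanged, the H3 denominator is the same in both conditions. The empty-vector wells receive the same DNA mass and lipid, so general effects of transfection should largely cancel.

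You might expect the methyl mark to lag behind the enzyme, since H3K27me3 is lost fairly slowly, in large part by dilution as cells divide. That would matter if you were predicting the mark from the fall in EZH2 alone. Your supposition is that both have already halved by harvest, however, so the same arithmetic applies to each.

On the blots, expect an EZH2 band at roughly 90 to 100 kDa and an H3K27me3 band at about 17 kDa, both modestly fainter in the EDAL lanes, with total H3 even across lanes. A 30% drop can look subtle by eye, so quantify unsaturated exposures within the linear range, and express each EDAL lane relative to its matched control from the same experiment.

Ordinary variation in transfection will shift the figure only a little. At 50% efficiency you would get 0.75, and at 70% you would get 0.65. Values clustering around 0.7 across your three experiments are therefore just what a twofold reduction in the transfected cells should produce.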